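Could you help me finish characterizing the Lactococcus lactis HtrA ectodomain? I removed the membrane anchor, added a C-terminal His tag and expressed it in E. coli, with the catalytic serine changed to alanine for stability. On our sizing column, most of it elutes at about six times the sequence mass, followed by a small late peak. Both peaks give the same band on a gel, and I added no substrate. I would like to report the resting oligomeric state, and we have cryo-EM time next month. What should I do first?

A trace like yours can arise because the enzyme naturally assembles, or because inactivation has made it assemble. An HtrA that is monomeric as wild type can purify mostly as a hexamer once its catalytic serine becomes alanine. Your first job is therefore to measure the wild type.

1. Restore the serine, keeping the boundaries and tag identical.
2. Purify both versions natively by nickel affinity and size exclusion, saving every peak. Test for self-digestion before assuming it is a problem, since these ectodomains can survive purification while active.
3. Confirm that the wild type is full length by SDS-PAGE and cleaves β-casein at 37°C, with each protein at 10 µM.
4. Run both versions on a calibrated column at 10, 50 and 200 µM. Earlier elution at higher loads suggests self-association. Repeat from about pH 6 to 9, because some HtrAs dissociate in acid.
5. Divide apparent mass by sequence mass. A flexible monomer can give about 1.2. Settle ambiguous values by multi-angle light scattering or ultracentrifugation. Gram-positive ectodomains can be healthy monomers, so do not insist on finding a trimer.
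6. Reinject your two peaks separately. If they interconvert slowly, their proportions may reflect how you prepared them.
7. Assign the resting state from intact, active, substrate-free wild type, and call any assembly unique to the variant mutant-associated. If intact wild type is unobtainable, mark the assignment provisional.
8. To investigate such an assembly, look for bound peptides by mass spectrometry, refold, and add substrate back. Refolding cannot replace step 1, because the refolded protein still carries the mutation.

Save cryo-EM for architecture, since it would largely miss monomers this small. The mutation effect is established for only one enzyme, and your comparison will show whether it applies here. Membrane-anchored or substrate-bound HtrA may still assemble.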